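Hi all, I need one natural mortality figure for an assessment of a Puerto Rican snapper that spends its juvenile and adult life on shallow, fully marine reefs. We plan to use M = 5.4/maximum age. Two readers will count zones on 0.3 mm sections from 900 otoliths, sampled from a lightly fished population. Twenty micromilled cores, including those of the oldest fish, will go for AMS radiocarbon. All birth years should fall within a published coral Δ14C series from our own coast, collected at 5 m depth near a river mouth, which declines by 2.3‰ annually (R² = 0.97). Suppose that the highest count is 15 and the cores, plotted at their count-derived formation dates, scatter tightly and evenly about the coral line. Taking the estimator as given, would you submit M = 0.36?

The arithmetic holds, since 5.4/15 is 0.36, so everything rests on the 15. Nine hundred fish from a lightly fished population should represent the old ages reasonably well. Two readers can share a mistake about which zones are annual, which leaves the radiocarbon as my independent evidence.

For that to work, coral and otolith must record the same Δ14C in the same year. Depth does not trouble me, because both grow in shallow water. Nor does an estuarine nursery, since these juveniles live on fully marine reefs. The coral, however, grew near a river mouth. Rivers can deliver old carbon from limestone or relatively enriched carbon from recent vegetation and soils, so its line could be displaced from reef water in either direction. An R² of 0.97 argues against erratic river pulses, but says nothing about a steady offset.

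On a straight decline, such an offset looks exactly like a shift in date. An illustrative 7‰ is worth about three years at 2.3‰ annually. A coral that low would make counts three years too high look correct, giving a true maximum of 12 and M of 0.45. A coral that high would conceal a maximum of 18 and M of 0.30.

Does the tight, even scatter rescue me? It helps, because a false match needs the counting error and the offset to cancel. If the cores span a wide range of ages, it also argues against errors that accumulate with age. But it cannot exclude a shared error, such as misidentifying the first zones, and I am not told that any cored fish are young enough for their ages to be beyond doubt. Without that anchor, I would be using the counts to vouch for the coral and the coral to vouch for the counts.

I think 0.36 is more likely right than wrong, but I would not submit it as validated yet. I would first run AMS on a few otoliths from young-of-year reef fish with known collection dates within the coral series. If they fall on the line, I submit 0.36. If they are displaced, I correct the reference and reassess the maximum age.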